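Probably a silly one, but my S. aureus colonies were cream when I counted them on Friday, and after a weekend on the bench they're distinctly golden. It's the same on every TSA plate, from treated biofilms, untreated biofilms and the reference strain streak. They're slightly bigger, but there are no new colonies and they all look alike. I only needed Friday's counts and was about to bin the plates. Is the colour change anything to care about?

No, that's normal. The gold is staphyloxanthin, the carotenoid pigment that gives S. aureus its name. It builds up as colonies age and often shows best after a day or two at room temperature, where they also keep growing slowly. With uniform colonies and the same change in your reference strain, nothing suggests contamination or a treatment effect.

Friday's counts stand, so the plates can go in the biohazard waste. If you ever need to hold plates for a recount, bag them and store them inverted at 4 °C.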